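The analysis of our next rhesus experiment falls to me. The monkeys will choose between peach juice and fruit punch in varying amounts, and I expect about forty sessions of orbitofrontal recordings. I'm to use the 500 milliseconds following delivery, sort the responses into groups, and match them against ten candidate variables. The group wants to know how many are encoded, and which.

Those are two separate decisions. If I maximise adjusted mutual information (AMI) and exclude two-cluster solutions, I should expect about half as many variables as regression gives, and different ones. At regression's count, the methods agree. I can't declare either count correct, because the truth is unknown and the methods differ in pooling, stopping rules and possibly window.

I'll pool sessions sharing trial types and similar relative values, centre and normalise everything, mirror the responses and run spherical k-means. For each subset, I'll label responses by their nearest signed variable and calculate AMI against the clusters, weighting pools by size. My regression will stop when the next variable explains less than another 5% of responses.

Since the number is itself the question, I first need both methods tested on synthetic responses with planted variables and our trial types, correlations, noise and session variability. If AMI gets those counts right, a low real peak deserves attention and a same-window comparison. If it comes up short, I'll work from regression's count. The report will list every size's best subset and mark the peak.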